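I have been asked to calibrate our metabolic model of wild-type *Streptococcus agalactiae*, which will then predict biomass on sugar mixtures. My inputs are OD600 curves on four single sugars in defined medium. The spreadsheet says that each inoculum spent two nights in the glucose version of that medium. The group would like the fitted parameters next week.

My parameters will describe whichever cells actually grew. Two nights in defined medium can enrich mutants of *fabT*, the fatty acid synthesis repressor gene, so I could be building inflated rates into every prediction. I'll have *fabT* sequenced from any saved whole-culture pellets, although clean Sanger traces can miss variants below about 15–20%. For calibration, I'll request new curves from cells precultured only in Todd Hewitt, washed twice, and first grown in defined medium in the plate itself. I'll accept those rates after checking *fabT* in the starting and final populations.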